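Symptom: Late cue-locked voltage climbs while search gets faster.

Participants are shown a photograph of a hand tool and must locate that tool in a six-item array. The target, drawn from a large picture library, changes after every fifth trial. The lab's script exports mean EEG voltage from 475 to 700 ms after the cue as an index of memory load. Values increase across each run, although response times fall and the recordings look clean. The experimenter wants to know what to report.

Likely cause: With photographic cues, this interval may hold a negative slow wave that fades over repetitions. Treating it as a late positive component turns that fading into apparently increasing load.

Action: Average all repetitions together (averaged mastoids, 200 ms pre-cue baseline). Inspect Fz, Cz, Pz and the scalp map. A centroparietal positivity supports the conventional label. A sustained frontocentral negativity supports reporting a diminishing slow wave, measured as signed mean Cz voltage. Give the N2 (200–250 ms) and N400 (350–450 ms) their own scores. The slow-wave interpretation remains tentative, so avoid equating it with load.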